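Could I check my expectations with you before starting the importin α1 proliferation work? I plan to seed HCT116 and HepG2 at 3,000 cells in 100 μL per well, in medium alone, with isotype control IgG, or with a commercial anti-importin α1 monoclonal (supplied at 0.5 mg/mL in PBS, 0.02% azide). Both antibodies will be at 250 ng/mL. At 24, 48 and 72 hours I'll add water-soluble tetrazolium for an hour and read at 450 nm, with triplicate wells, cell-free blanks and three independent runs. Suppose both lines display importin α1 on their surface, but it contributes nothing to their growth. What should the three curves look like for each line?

What differs between these wells besides antibody specificity? I notice the monoclonal brings azide, a respiratory inhibitor, which the isotype may not match, so its effect on a metabolic readout wouldn't necessarily cancel. But going from 0.5 mg/mL to 250 ng/mL is a 2,000-fold dilution, leaving about 1.5 μM azide. I'd need tens to hundreds of times more to expect an effect, and the accompanying PBS is negligible.

Could binding itself change the signal, even if the protein does nothing for growth? Killing would need complement or effector cells. There are no effectors here, and culture serum is unlikely to support appreciable lysis at this antibody dose.

I also wonder about signal per cell, which differs between the lines. That cancels when I compare treatments within one line, although it means I can't treat their absolute absorbances as equivalent cell counts.

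So I expect three overlapping, rising curves for each line, with medium, isotype and anti-importin α1 indistinguishable within experimental scatter at 24, 48 and 72 hours. HCT116 will probably rise faster than HepG2 and may begin to flatten by 72 hours, but it should do so equally in all three conditions.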